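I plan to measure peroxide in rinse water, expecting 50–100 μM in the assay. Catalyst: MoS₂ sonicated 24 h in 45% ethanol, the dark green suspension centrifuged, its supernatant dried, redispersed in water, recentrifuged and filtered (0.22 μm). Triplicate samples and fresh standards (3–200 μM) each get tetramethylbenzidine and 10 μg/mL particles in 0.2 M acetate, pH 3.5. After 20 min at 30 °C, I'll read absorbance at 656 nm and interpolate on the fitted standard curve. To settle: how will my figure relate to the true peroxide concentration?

The MoS₂ acts as a peroxidase mimic, so peroxide oxidises tetramethylbenzidine to a blue product whose broad peak covers 656 nm. Acetate at pH 3.5 suits this reaction. Could ethanol from the exfoliation scavenge radicals and weaken the colour? Drying removes essentially all of it, and any trace reaches samples and standards equally through the same catalyst stock. Particle losses during filtration cancel in the same way. Rinse water should barely disturb 0.2 M buffer, and 50–100 μM lies well within the standards, so the fit can accommodate modest curvature. My figure should match the true concentration in the assay, within ordinary pipetting and calibration error.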